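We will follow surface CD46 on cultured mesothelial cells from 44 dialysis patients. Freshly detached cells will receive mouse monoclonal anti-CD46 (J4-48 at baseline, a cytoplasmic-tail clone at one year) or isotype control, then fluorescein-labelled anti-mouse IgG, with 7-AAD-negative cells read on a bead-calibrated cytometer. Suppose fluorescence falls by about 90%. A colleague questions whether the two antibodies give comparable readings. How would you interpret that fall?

Let's imagine that we report a 90% loss of CD46, every control looks fine, and the conclusion turns out to be wrong. Where could that have happened? The beads tell us that the cytometer is stable. The isotype tells us that nonspecific binding is low. The 7-AAD gate tells us that we are reading cells with intact membranes. None of them tells us that the primary antibody reached its epitope.

So let's draw the membrane. J4-48 binds the extracellular part of CD46, which is exposed on a living cell. The cytoplasmic tail lies on the other side. We haven't permeabilised anything, so neither the new antibody nor the fluorescent secondary can get there. Any damaged cells that do admit antibody will also take up 7-AAD, and we gate those out. We have selected exactly the cells that the one-year antibody cannot stain.

Could this merely be a difference in affinity or secondary binding between clones? Such differences can shift a signal, and we might bridge them with a conversion factor. Here, though, we expect essentially no specific binding, however much CD46 is present. That is close to certain and easily explains the whole fall, with the remaining 10% probably being autofluorescence and background. We should find that the one-year histograms sit on top of their isotype controls.

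We would therefore read the fall as an artefact of the antibody switch, which tells us nothing about whether surface CD46 changed. Our colleague is right, and no correction factor will rescue those readings. We should use J4-48 at both visits, or another extracellular clone bridged against it on the same cells. Staining one fresh sample with both present antibodies should reproduce the apparent loss in an afternoon. Permeabilising would not restore comparability, because we would then include intracellular CD46 and detect only the isoforms carrying that tail.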